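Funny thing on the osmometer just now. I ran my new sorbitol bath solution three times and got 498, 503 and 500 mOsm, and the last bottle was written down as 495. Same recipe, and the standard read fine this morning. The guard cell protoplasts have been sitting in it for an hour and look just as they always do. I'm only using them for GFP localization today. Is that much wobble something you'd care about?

No, I wouldn't care about that. Your three readings average about 500 mOsm and span only 1%, which is ordinary scatter for an osmometer and the pipetting that goes with it. The difference from the last bottle is also about 1%, easily explained by weighing, making up to volume or calibration on a different day.

A change that size would alter protoplast volume by about 1% and diameter by about a third of that, so it won't affect your GFP localization. The standard read correctly and the cells look normal after an hour, which is all the confirmation you need.

As a rule of thumb for future batches, I'd accept anything within about 10 to 15 mOsm of your usual value for imaging. If one came out 20 or more away, I'd rerun the standard and then check the sorbitol weight and final volume.

Evaporation on the microscope can shift the osmolality much further than the difference between your bottles, so keep the dish covered or mount a fresh drop when the edges start to dry. Write 500 on the bottle and go ahead with your imaging.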